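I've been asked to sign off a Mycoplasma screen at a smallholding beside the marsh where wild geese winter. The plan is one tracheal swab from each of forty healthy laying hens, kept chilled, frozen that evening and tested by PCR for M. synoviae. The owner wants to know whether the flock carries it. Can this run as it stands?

One swab from one site, with negatives read as freedom from carriage: I recognise that arrangement. It misleads when the organism mainly lives somewhere the swab never reaches. Healthy wild geese are a case in point, since their mycoplasmas favour the cloaca and a throat screen overlooks most carriers.

But the failure needs a mismatch between residence and sampling site, and I don't have one. The birds being tested are chickens, and the target is M. synoviae, which inhabits their airways. Tracheal swabs detect it much more often than cloacal ones do. Having geese next door doesn't change that.

I'd choose the cloaca if I were looking for carriers on the marsh. For the hens I'll approve the plan unchanged: forty tracheal swabs, the usual cold storage and the M. synoviae PCR.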